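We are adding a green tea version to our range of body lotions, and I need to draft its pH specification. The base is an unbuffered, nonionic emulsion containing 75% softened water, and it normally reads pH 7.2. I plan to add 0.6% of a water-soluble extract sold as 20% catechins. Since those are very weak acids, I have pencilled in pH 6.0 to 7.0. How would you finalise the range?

Your lotion could fall about two units below that estimate. Most of this ingredient is something other than catechins, and it may include acid, since catechins store best around pH 4 or lower. Your base has little to resist it.

First, ask the supplier for the full composition and solution pH. Then work out the concentration in the water: 6 g per kilogram divided by 0.75 is about 8 g/L. At that level, plan provisionally for a pH in the low fours. This is a thinly supported estimate borrowed from food emulsions, and your brand may be milder, so measure your lot at 8 g/L in your softened water.

If that supply varies, prepare the same concentration in distilled water. Should it start below pH 4.5, titrate it up to 4.5 with standard base. When the base required exceeds your supply's alkalinity, both in milliequivalents per litre, expect a pH below 4.5. Otherwise, expect a higher one.

Set the limits only after reading the finished lotion at room temperature beside an extract-free batch.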